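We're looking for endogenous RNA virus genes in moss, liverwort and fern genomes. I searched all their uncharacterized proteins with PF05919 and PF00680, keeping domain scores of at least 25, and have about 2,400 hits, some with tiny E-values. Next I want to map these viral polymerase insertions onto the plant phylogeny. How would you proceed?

Hits like yours arise from resemblance to a profile's training sequences, and these profiles' alignments have included reverse transcriptase (RT) relatives. Ordinary plant maturases can therefore match strongly. Before mapping anything, build a tree of each source alignment and identify viral polymerase and RT groups from characterized members. If both appear, make a profile from each and rescore every hit. Keep only proteins with higher bit scores against the viral profile, setting near ties aside. You may lose most. Validate the remainder, and confirm insertion through host flanking DNA.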